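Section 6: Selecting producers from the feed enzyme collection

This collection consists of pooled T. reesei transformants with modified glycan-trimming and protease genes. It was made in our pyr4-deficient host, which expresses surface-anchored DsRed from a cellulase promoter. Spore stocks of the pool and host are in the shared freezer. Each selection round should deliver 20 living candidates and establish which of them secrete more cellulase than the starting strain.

Use protoplasts from mycelium induced for several days. The quicker 13-hour germling sort suits transcription-factor libraries, but it can miss improvements in this collection, probably because glycosylation and degradation become limiting only at high secretion rates.

1. Raise fresh spores and culture them for 24 hours at 28 °C in minimal medium with 2% glucose to build biomass. Handle the host identically, because it defines the gate.
2. Inoculate one-tenth volume into minimal medium with 2% microcrystalline cellulose for 72 hours at 160 rpm. Do not shorten this step, since it gives the differences time to appear.
3. Harvest the hyphae and incubate at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotically stabilized buffer until protoplasts are abundant. This makes mature cultures sortable and leaves adequate DsRed signal, even though the reporter is surface-anchored.
4. Filter away hyphae and cellulose to prevent clogs. Use about 1 M sorbitol and low sorting pressure, because wall-less cells burst easily.
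5. Check that the pool has a brighter tail than the host. If it does not, repeat with a later harvest, as secretion may still be too light.
6. Sort 60 of the brightest cells, one per well, into minimal medium with 2% glucose and 1 M sorbitol. Only about a third will live.
7. Allow 96 hours at 28 °C with gentle shaking for regeneration, then plate 10 µL on potato dextrose agar to obtain spores.
8. Assay flask endoglucanase near day five of induction, because the fluorescence has no established location and cannot prove export. Express activity per unit of mycelial protein, since cellulose adds to dry weight. Compare with a pyr4-restored host, as the auxotroph may underproduce.

The harvest time has not been optimized, and the advantage over random picking is unmeasured. Include unsorted transformants in step 8, and for any new host, track secretion and harvest once it rises steeply.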